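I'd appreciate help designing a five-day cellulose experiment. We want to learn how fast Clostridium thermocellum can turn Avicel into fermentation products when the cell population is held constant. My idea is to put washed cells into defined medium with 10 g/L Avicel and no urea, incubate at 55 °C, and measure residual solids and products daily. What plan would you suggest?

Run a pilot before committing to urea omission. On 5 g/L cellobiose at 55 °C, washed wild-type cells without nitrogen stop fermenting after roughly a day, with about half the sugar untouched. The timing on Avicel needs checking. Sulfur limitation lets cellobiose fermentation continue without growth, though its advantage hasn't been shown head to head.

1. Wash one culture anaerobically to remove urea and sulfur sources.
2. Put half in urea-free medium. Give the rest thoroughly deoxygenated medium with urea, no sulfate or sulfide, and 0.01 g/L cysteine. Allow for about one doubling there, aiming for similar biomass at arrest.
3. Supply enough Avicel to last, and follow pellet protein, since solids interfere with OD.
4. Subtract released glucose and other soluble sugars from cellulose consumed, all in moles of glucose units. Compare the corrected rates per biomass for each day after arrest.

The outcome picks your medium without explaining any slowdown. If urea-free cells work throughout, use them. If only they stall, limit sulfur. If both fade with substrate remaining, shorten the run or try sulfur limitation at 45 to 50 °C.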